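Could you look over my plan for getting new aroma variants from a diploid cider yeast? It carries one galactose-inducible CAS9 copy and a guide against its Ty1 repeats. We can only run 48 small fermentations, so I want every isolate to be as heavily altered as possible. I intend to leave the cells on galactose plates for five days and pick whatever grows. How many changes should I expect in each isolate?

Expect roughly three alterations each, excluding aneuploidy, which is about what a few hours would give. Cutting probably removes the single CAS9 copy in some cells, which then stop changing, while those that keep cutting mostly die. Five days therefore costs you nearly all your cells for little gain.

Induce for two to four hours, then plate on glucose. If you stay with five days, plate about a thousand times more cells and keep isolates lacking CAS9, since they are generally altered too. The evidence comes from one background, so sequence a few cider isolates before fermenting.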